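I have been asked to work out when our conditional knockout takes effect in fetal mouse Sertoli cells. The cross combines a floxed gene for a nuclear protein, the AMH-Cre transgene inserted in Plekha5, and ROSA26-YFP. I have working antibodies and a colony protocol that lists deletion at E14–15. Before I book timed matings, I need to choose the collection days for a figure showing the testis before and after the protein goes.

Most people would take E12.5 as "before" and E15.5 as "after." But a published date only tells me that deletion had happened by then. This driver can label essentially all Sertoli cells by E12.5, with protein disappearing about a day later, so both samples could already be recombined.

I will therefore collect E11.5, E12.5 and E13.5, adding E14.5 for slower protein loss. The E11.5 embryos need PCR sexing because they lack cords. Embryos carrying Cre and reporter with wild-type target alleles will show labeling without knockout effects.

I will identify Sertoli cells by GATA4 and, once cords form, their position. For each embryo, I need the fraction of Sertoli cells with YFP and the fraction of YFP-positive cells without protein. Each transition gets its own interval, and PCR on sorted fetal YFP-positive cells will confirm target excision.

The early timing rests on limited evidence, and other labs' results are mixed, so I must check our colony. Even E11.5 is unproven as a negative. If it is fully labeled, I can only write "by E11.5."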